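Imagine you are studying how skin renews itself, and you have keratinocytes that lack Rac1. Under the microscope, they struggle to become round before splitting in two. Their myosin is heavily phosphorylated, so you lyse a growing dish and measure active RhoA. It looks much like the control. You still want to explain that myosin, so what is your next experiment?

You measure RhoA again, with the cells lined up in the cycle. Losing Rac1 can push RhoA up just in G2, and most cells in your dish were elsewhere, drowning that signal out. So hold both genotypes in G2 with roughly 9 µM RO-3306 for 16–20 hours. Lyse straight away, before either slips into mitosis, and compare equal amounts of protein. Run unsynchronized dishes and double-thymidine G1/S dishes beside them. We know this pattern from only one cell model, and those comparisons will tell you whether skin shares it.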